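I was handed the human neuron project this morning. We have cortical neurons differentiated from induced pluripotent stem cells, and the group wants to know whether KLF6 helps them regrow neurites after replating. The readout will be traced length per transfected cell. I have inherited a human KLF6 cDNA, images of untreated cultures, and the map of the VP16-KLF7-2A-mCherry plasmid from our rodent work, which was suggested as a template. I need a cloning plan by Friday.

The template is the part I should resist. VP16-KLF7 copes with sitting upstream of 2A-mCherry, but KLF6 in that position can lose something like two thirds of its effect on length. If I copied the map and saw nothing, I might blame the species when the vector was responsible. Leftover 2A residues, incomplete separation or weaker expression could each explain such a loss, and neither red cells nor a tidy western would assure me of full activity.

I will therefore clone plain wildtype KLF6 under CMV, keep the stop codon, and leave out VP16. EBFP in the identical backbone will be my control. The label goes on its own plasmid, so each microgram of DNA will contain 0.2 µg of EGFP plasmid and 0.8 µg of KLF6 or control, with the same total in every well.

Will green reliably mean KLF6? At one to four, I expect it to about nine times in ten or better, a much smaller sacrifice than the linker risks. These are different cells, though, so I'll stain for elevated KLF6 first and retune the mixture if necessary.

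Maturity also needs thought. In rat cortical neurons the effect is clearer at about postnatal day 7, once baseline growth has slowed. I can't translate that age directly to stem cell cultures, so I'll include an older batch.

I'll fix two to three days after transfection and trace βIII-tubulin in no fewer than 200 green neurons per condition. I'll compare culture means, with at least three independent differentiations standing in for litters.

Support for the 2A problem is slim, and I can't assume it extends to human cells, IRES vectors or reporter-first designs. If the group wants one plasmid, I'll test it beside untagged KLF6 and require (linked − control)/(untagged − control), using mean lengths, to be close to one. Any tagged negative gets repeated untagged.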